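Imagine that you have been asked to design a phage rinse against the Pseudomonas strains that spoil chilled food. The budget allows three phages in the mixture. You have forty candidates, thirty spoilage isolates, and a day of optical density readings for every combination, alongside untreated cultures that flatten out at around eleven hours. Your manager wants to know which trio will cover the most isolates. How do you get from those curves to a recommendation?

Searching through the trios is easy. What decides the answer is the table of hits that you search, and that table depends on where you stop measuring area.

By convention you would stop at eleven hours, when the untreated cultures enter stationary phase. Now picture a phage that begins to lyse its hosts at hour thirteen. Its row in your table is empty, and no search will choose it, even if it reaches isolates that nothing else touches.

So take the area from zero to 24 hours for everything. Divide each treated area by that of the same isolate untreated, and enter a hit below 0.8, once you know that controls vary by less than that margin. Then choose the trio with the most distinct isolates covered. Keep speed in a second table, giving the time when the accumulating ratio first dips under 0.8.

We know of this delay from very few jumbo phages, so look at your own curves. Finally, confirm your choices by plating, and sequence them to rule out temperate phages.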